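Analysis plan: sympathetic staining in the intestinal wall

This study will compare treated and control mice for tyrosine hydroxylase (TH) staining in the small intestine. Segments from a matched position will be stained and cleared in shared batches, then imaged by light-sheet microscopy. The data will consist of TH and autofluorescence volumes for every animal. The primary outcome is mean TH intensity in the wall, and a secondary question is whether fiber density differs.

Each volume records whatever survived dissection and processing. Outer muscle can detach almost invisibly with the myenteric plexus, reducing total signal and probably the mean. Bright mesenteric bundles can remain attached and raise it. A fixed autofluorescence outline controls for neither.

A blinded analyst will therefore first build 3D surfaces from both channels, inspect all sides for steps exposing submucosa, and check doubtful patches in slices. Only wall with complete myenteric and submucosal plexuses will be retained, and segments with none will be rejected. Weak staining within intact layers will remain eligible.

With TH displayed, incoming bundles will be removed according to their course from outside, because a brightness threshold could erase plexus. Lumen and mucosa will also be excluded. The outcome will be summed original TH intensity within the mask divided by its volume. Density claims will additionally require fiber length from that region.

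We will recheck masks in 3D and compare excluded fractions between groups. Because neither bias has been quantified, we will also report results without trimming and with slightly shifted boundaries.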